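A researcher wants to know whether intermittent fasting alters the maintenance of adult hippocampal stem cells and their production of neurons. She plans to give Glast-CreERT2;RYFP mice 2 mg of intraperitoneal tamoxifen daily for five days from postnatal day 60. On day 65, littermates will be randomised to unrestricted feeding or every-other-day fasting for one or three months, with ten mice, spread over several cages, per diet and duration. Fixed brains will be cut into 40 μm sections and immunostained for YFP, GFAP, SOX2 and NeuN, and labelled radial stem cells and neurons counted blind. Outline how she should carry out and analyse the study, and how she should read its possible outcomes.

The label begins when tamoxifen triggers recombination in a fraction of Glast-expressing cells. Unequal fractions between diets would distort every later count, but dosing finishes before randomisation, and the mark is permanent and inherited. Residual tamoxifen will overlap the first fasts, yet it would have to add substantially, and unequally, to five days of labelling to mimic a meaningful effect. That is unlikely. Reporter expression then depends on Rosa26, so later changes in Glast expression will not remove it.

A labelled stem cell can remain quiescent, renew itself, become an astrocyte, or produce progenitors that either die or become neurons. Existing astrocytes are labelled too, and they share GFAP and SOX2 with stem cells. Requiring a subgranular cell body and a radial process through the granule layer largely excludes them. Sectioning cuts some processes, but should do so similarly in both groups.

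She can therefore proceed as planned, balancing sex, recording weight and food intake, and perfusing both groups at the same time of day after a feeding day. She should stain a systematic series, such as every sixth section, in mixed batches, and count confocal stacks stereologically throughout the dentate gyrus. The outcomes are total YFP/GFAP/SOX2 radial cells and YFP/NeuN neurons per mouse, modelled by diet, duration and their interaction, with cage and litter included. The YFP-positive fraction of radial cells provides a check on labelling.

More neurons with preserved stem cells would indicate greater net output without depletion. More neurons early, followed by fewer stem cells, would suggest output at the pool's expense. More stem cells with fewer neurons would suggest quiescence or reduced differentiation, while fewer of both would indicate impaired maintenance. Similar counts with narrow intervals would argue against an appreciable effect. Neuron counts combine birth and survival, so separating those would require proliferation markers or birth dating.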